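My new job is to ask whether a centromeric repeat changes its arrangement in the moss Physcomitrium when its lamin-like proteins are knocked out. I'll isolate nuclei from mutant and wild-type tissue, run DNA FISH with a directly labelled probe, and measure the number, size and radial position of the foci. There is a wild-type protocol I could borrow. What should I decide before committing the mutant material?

A FISH focus appears when enough probe pairs with denatured DNA in a fixed nucleus to stand above background. My counts will therefore reflect preparation as well as biology.

In Marchantia lacking NMCP, routine formaldehyde fixation hides a male sex chromosome repeat that stays visible in wild type, and 0.1% restores detection. That is known for one repeat with an antibody-detected digoxigenin probe. For my moss and probe, it is a possibility to check, and wild type alone can't check it.

I'll divide one harvest of each genotype between our routine concentration and 0.1% formaldehyde (125 µL of 16% stock in 20 mL total), holding time and temperature constant. I'll hybridize and image everything together with a no-probe control, then score DAPI integrity, detection frequency and pattern. This tests whether fixation matters without explaining why.

If the mutant is blank both ways, I'll probe chromosome spreads. If both genotypes score well routinely and 0.1% adds nothing, I'll keep our protocol. If 0.1% uncovers missing or broader signal in intact nuclei, I'll adopt it for both.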